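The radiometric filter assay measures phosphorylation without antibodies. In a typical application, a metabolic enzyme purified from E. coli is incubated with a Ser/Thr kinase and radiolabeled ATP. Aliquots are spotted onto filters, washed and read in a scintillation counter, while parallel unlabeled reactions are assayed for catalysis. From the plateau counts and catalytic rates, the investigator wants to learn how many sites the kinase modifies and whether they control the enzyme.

A quick reading of low counts and unchanged catalysis could dismiss a real, regulated substrate. The counter detects only newly added phosphate. Sites filled by bacterial kinases during expression are invisible, yet they may already be activating the enzyme. If half the target sites are occupied, expect about half the full incorporation. Evidence on host phosphorylation is sparse, so check the intact mass, and skip pretreatment only if the protein is unmodified.

Otherwise, incubate a portion with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C. Confirm phosphate loss by mass, and repurify so that leftover phosphatase cannot erase the label. Run untreated, mock-treated and stripped enzyme with active and inactive kinase.

For each, subtract the background, including kinase autophosphorylation. Divide the net counts by the counts per picomole of ATP, then by picomoles of substrate, to obtain phosphates added per molecule.

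Greater incorporation into stripped than mock-treated protein points to previously occupied sites. Catalysis that declines on stripping and recovers on rephosphorylation indicates that the phosphate probably promotes activity.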